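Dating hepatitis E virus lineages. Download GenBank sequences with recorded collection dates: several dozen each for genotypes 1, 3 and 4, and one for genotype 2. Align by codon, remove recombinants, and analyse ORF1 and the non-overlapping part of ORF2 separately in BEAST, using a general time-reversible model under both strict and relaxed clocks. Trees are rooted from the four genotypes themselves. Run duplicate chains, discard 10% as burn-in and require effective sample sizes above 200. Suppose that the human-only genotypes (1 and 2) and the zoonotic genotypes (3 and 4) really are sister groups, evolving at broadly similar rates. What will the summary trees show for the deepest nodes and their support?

With no outgroup, I first need to know what places the root. In BEAST the clock does that, favouring a position consistent with the distances to the dated tips. It would go wrong if one lineage ran fast enough for its extra branch length to outweigh the internal branch separating genotypes 1 and 2 from 3 and 4. That branch is fairly short, so a relaxed clock could give some probability to neighbouring roots. But with broadly similar rates, I have no reason to expect a consistent pull towards a wrong one.

Next I wonder about the lone genotype 2 sequence. Its long, unbroken branch has a poorly constrained rate and could drift towards the base. Still, one sequence carries all the changes it shares with genotype 1, and ORF1 offers roughly five thousand sites. I would expect this to soften support, particularly in the shorter ORF2 alignment, more readily than overturn the grouping.

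Then there is saturation. The genotypes differ at roughly a quarter of their nucleotides, so synonymous sites have been hit repeatedly. Slower amino acid changes should retain the branching order, provided I allow for rate variation among sites or codon positions. The ages are more vulnerable, because I am extrapolating from a few decades of sampling and may compress the deepest branches.

So I expect the summary trees to split at the root into genotypes 1 plus 2 and genotypes 3 plus 4, with each well-sampled genotype forming a clade at a posterior probability near 1. Both pairings should be well supported, most strongly for ORF1 and the strict clock, and possibly less so for ORF2 under the relaxed clock. The root node itself scores 1 automatically, so I would judge its placement from the two daughter clades. Their dates will have wide intervals and deserve less confidence than the topology.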